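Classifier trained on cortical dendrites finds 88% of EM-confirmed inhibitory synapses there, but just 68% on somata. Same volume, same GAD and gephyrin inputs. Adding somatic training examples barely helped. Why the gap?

My best bet is that the missed somatic synapses have too little gephyrin to detect. On cortical pyramidal cells, this can be more common on somata than on dendrites, particularly at small synapses, even though GABA-A receptors are present. That would explain why more examples barely helped, since training can't recover a signal that isn't there. It may not hold in every preparation, so check it in your volume as below.

GAD is the next suspect, because basket terminals differ in their isoforms. PV boutons can be poor in GAD65, while CB1-positive boutons tend to be poor in GAD67, so an antibody against just one may miss a population. The third possibility is crowding. Basket boutons sit close together, and if two synapses merge into one detection, one is scored as a miss. Cytoplasmic background in the soma can also defeat local normalisation or candidate detection, and retraining won't help if candidates are discarded before the classifier sees them.

The quickest test is to overlay the raw channels on about 30 missed somatic synapses and 30 detected ones, using the EM as your guide. Sort the misses into weak or undetected gephyrin, weak GAD, merged with a neighbour, and clearly labelled but rejected. Strong gephyrin on nearby dendrites in the same sections argues against staining failure. Note the synapses' size and orientation too, and look for a consistent offset from the EM, since local misregistration can turn good detections into apparent misses.

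If gephyrin is the problem, stop requiring it on somata and score it separately, since a lower threshold won't recover synapses with no signal. Add a receptor channel such as GABA-A alpha1 or gamma2 if you can restain, or accept GAD boutons directly apposed to the soma as putative synapses. If GAD is weak, add VGAT or the other isoform. For merges, split detections at the gephyrin peaks, and for well-labelled rejects, loosen the candidate step or set a separate somatic threshold. Check precision on held-out cells after any change, because a bouton touching a soma may synapse on something else.

If you can't improve the inputs, count somatic synapses by hand in the EM, or correct each compartment for its own precision and recall before comparing densities. Don't carry that correction to other cells or conditions unchecked, since the gephyrin-positive fraction can vary.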